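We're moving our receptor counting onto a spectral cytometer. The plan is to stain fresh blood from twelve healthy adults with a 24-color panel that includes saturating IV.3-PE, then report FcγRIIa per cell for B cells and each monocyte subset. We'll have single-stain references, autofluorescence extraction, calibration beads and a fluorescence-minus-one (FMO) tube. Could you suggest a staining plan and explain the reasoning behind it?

Your main change should be to mask FcγRIIb first. At saturation, IV.3 binds that receptor on B cells, and it can overcount FcγRIIa wherever FcγRIIb is present. Neither unmixing nor FMO subtraction removes signal from antibody that is really on the cell.

Apply Fc block on ice, then unlabeled 2B6 N297Q at 10 µg/mL, then saturating IV.3. Try 15 minutes for 2B6 and 20 for IV.3, with no wash between them.

Why does IV.3 do this? Its antigen-binding site probably recognizes FcγRIIb, but that is unproven, and attachment through its Fc remains possible. The procedure is the same either way, as 2B6 efficiently blocks the B-cell staining and leaves FcγRIIa-rich monocytes unchanged.

Findings vary between laboratories, so compare blocked, unblocked and FMO tubes in duplicate on your first donor. Look for B cells falling to FMO while classical monocytes hold steady. That tells you whether blocking helps, though not how IV.3 attaches. Since your panel includes B cells and non-classical monocytes, build 2B6 into every FcγRIIa tube.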